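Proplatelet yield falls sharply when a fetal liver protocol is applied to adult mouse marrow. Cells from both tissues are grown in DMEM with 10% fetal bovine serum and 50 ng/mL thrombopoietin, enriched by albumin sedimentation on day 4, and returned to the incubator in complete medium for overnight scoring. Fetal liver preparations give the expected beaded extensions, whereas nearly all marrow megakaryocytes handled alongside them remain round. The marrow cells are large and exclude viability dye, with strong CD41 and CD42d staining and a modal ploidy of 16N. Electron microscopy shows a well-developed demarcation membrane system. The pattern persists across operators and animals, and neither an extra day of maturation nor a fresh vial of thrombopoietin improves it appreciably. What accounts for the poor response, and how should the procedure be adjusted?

The likeliest cause is returning the cells to serum without hirudin, which marrow megakaryocytes, unlike fetal liver cells, usually need in that medium. Serum-derived thrombin may contribute. Proplatelets also form almost exclusively in G1, where serum withdrawal appears to hold mature cells. The ploidy, markers and ultrastructure argue against immaturity.

Split one marrow preparation between the current protocol and these conditions, retaining fetal liver as a positive control:

1. Add recombinant hirudin at 100 U/mL from the start of culture and again after enrichment. This is an established adjustment for mouse marrow. Heparin is a cheaper alternative but needs titrating.
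2. Mature in serum with hirudin, then wash gently straight after enrichment and replate in warm serum-free DMEM, keeping thrombopoietin constant. Hirudin is then optional. The benefit varies between laboratories, so confirm it in three preparations, checking viability and absolute counts.
3. Culture in supplemented serum-free medium, such as StemSpan SFEM, throughout, in case earlier exposure limits the response. Avoid early starvation, which could limit polyploidization.

Score at about 6, 24 and 48 hours (24 for starved cells), since marrow cells may peak later, and expect a lower yield than from fetal liver. Count in the original wells because transfers break the extensions.

If none helps, start from lineage-depleted marrow to reduce the influence of mature myeloid cells. Fresh marrow explants in Tyrode's buffer at 37°C provide a fallback, allowing proplatelet formation to be scored in about six hours.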